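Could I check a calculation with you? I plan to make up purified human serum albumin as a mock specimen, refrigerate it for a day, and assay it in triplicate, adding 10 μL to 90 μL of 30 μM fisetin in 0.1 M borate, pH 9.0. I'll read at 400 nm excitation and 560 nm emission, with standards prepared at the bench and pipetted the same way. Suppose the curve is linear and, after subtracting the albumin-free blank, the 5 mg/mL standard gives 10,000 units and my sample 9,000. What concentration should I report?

Let's follow the albumin from the tube to the reader. We dissolve it at several milligrams per millilitre, and the first place it can go is the tube wall. Adsorption takes roughly a microgram or less per square centimetre, while each millilitre contains thousands of micrograms. Losses to tubes and tips should be well under one percent.

Next it spends a day in the refrigerator, which is the one step our fresh standards don't share. Could it unfold or aggregate and bind less fisetin? To account for the gap between 9,000 and 10,000 units, about a tenth of the binding capacity would have to disappear overnight. Albumin is very soluble, is braced by seventeen disulfide bonds and ordinarily keeps for much longer than a day in the cold. In a clean, capped tube, a loss that large is very unlikely. We simply mix it gently and let it reach room temperature.

Now we move 10 µL into 90 µL of reagent. The 5 mg/mL standard becomes 0.5 mg/mL, or about 7.5 µM, against 27 µM fisetin. We have excess probe, and the linear curve tells us that saturation isn't compressing the signal. At pH 9, albumin shifts conformation somewhat and fisetin can slowly oxidise, but sample and standards experience both equally when we use the same reagent and timing.

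Finally we turn light into concentration. The blank has already removed the background from the reagent, and both solutions underwent the same tenfold dilution in the well, so that factor cancels.

We therefore calculate 5 mg/mL × 9,000/10,000 and report 4.5 mg/mL albumin in the mock specimen, with no further correction for dilution or storage.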